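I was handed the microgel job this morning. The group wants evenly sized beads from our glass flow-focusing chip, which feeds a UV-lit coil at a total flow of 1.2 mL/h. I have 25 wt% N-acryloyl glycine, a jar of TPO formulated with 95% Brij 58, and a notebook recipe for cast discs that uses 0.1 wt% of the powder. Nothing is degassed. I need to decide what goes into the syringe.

Ordinarily I would copy the disc recipe and add extra against oxygen, but that mostly adds surfactant, lowering interfacial tension and inviting jetting. Even 0.1 wt% could scatter my sizes. I'll instead screen tenfold dilutions and take the lowest that gels reliably, expecting about 0.001 wt% powder. To secure the cure, I'll hold the monomer at 25 wt% and light 0.4 mL of coil for a 20-minute transit. These figures are untested on this chip, so I'll check diameters and FTIR conversion, extending the exposure before reaching for more powder.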